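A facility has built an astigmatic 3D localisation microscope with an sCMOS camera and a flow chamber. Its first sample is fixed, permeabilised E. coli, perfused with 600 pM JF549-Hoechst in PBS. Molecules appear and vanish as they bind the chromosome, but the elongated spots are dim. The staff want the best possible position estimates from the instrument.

The telling detail is the PBS, which leaves this probe dimmer than it need be on any microscope.

Question 1. What should flow through instead?

Use the probe in fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl at pH 8.0. More photons per frame improve localisation.

Question 2. Will the thiol cut events short?

Durations should stay similar, so there is no reason to omit it.

Question 3. How is the benefit confirmed?

Compare photons, unmerged precision and durations in the same cells at identical settings, washing three times between buffers.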